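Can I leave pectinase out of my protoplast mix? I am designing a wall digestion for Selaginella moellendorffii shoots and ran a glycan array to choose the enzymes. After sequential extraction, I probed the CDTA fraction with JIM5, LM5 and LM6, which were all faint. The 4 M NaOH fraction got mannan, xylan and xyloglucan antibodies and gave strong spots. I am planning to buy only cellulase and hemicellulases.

That order would treat the wall as pectin-poor when you have not probed the fraction most likely to show pectin. Unlike most land plants examined, spikemosses give up their pectin epitopes chiefly to NaOH, so faint CDTA spots are expected.

Put JIM5, LM5 and LM6 on your NaOH fraction. Loss of esters in alkali is no reason to skip JIM5, which can still bind homogalacturonan after 4 M NaOH. Include LM19 to catch unesterified homogalacturonan that it might miss. From unsaturated spots matched for starting wall mass, divide each NaOH signal by the sum of the CDTA and NaOH signals. A value near one means your first screen overlooked nearly all the extractable signal.

If the new spots surprise you, pretreat arrays with rising doses of the matching enzyme and check that they weaken relative to buffer controls. If both fractions stay faint, analyze sugars in the original walls, both extracts and the residue before concluding that pectin is scarce. Meanwhile, keep pectinase in your trial digestions.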